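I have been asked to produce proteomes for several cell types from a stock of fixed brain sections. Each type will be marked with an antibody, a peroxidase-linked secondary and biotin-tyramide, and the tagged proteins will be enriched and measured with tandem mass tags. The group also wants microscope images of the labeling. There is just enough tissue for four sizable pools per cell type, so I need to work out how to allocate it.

The obvious allocation is one pool for pictures and three for proteomics, assuming that avidin and precipitate spoil whatever I stain. That is expensive. Standard error would grow by √(4/3), about 15%, and a two-group 95% interval by around 30%. It should also be unnecessary, because sections developed with avidin-biotin-peroxidase complex (ABC) and Deep Space Black remain usable after harsh extraction. Avidin denaturation is the likely, though unproven, explanation. One pool can therefore do both jobs.

I will start by biotinylating everything alike, including a no-primary control, titrating the tyramide from about 3 µM for the best contrast. Then I will quench with 3% hydrogen peroxide for an hour and wash.

One pool from every group gets 30 minutes of ABC, a wash and the chromogen, so that staining cannot masquerade as a cell-type difference. I will photograph those sections in buffer and retrieve them.

The crucial step follows. I will sonicate every pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate and give it 60 minutes at 99 °C. After clarifying, I will equalize protein, reduce, alkylate and bring the SDS down to 2%. Streptavidin capture, washing and on-bead digestion come next. Each digest takes a separate randomized channel, and its staining status goes in my sample sheet.

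Before interpreting anything, I need principal component analysis and a clustered heatmap to place stained pools within their own groups. I will also compare totals before normalization and set stained-to-unstained log ratios against unstained-to-unstained ones. Should staining produce a consistent shift outside that spread, I will model it or drop those pools.

This practice rests on little data, all from mouse brain at milligram scale, and subtle protein-specific effects remain possible. Changing chromogen, mounting permanently, lysing more gently or scaling far down would require my own side-by-side check. I must also report pools from one animal as technical replicates.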